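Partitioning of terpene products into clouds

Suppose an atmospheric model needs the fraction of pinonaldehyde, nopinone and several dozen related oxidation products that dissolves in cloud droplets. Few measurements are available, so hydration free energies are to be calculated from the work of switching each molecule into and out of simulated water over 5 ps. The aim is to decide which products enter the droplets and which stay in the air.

At this speed, linear coupling can add around 2 kJ/mol of error, shifting a partition constant twofold. Enveloping distribution sampling with negative smoothness dissipates less, especially for bulky solutes. Retain soft-core interactions and drive λ from 0 (uncoupled, A) to 1 (coupled, B) and back on

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

From the means μ and standard deviations σ of U_B−U_A in both end states, set E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Add μ_B to the resulting free energy to obtain ΔG, and give the cloud model exp(−ΔG/RT) as its water-to-air concentration ratio.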